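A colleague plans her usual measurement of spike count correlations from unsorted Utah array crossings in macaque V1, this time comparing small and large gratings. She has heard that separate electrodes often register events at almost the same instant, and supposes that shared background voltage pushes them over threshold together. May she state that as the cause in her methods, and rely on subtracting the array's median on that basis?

She should do neither. Unwhitened crossings on these arrays do frequently coincide within ±0.5 ms, with broadly higher correlations, but her explanation is only likely. Crosstalk could also be responsible, and median subtraction cannot be presumed sufficient. Whitening can suppress either source and largely clears the coincidences.

From the covariance EΛEᵀ of her high-passed, median-subtracted voltages, she should compute a regularized W = EΛ^(−1/2)Eᵀ, then refit it excluding 3σ events found after whitening. She should call the cause likely, whiten the whole recording and detect at 6σ of its background.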